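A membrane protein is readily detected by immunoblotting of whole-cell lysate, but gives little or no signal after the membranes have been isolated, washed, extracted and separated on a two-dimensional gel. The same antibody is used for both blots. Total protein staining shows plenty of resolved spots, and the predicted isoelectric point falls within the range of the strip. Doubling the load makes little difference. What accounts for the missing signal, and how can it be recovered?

Most likely the protein is failing to dissolve in the 2D buffer or precipitating during focusing. Hydrophobic proteins that dissolve readily in SDS often do both, so loading more achieves little. It could also be lost during isolation, particularly if it is a peripheral protein washed with carbonate or high salt.

Run a 1D blot of equivalent proportions of lysate, low-speed pellet, high-speed supernatant, washes, washed membranes, cleared extract and the extraction residue dissolved in SDS with DTT. Warm samples at 37°C for 30 minutes, since boiling can aggregate membrane proteins.

If the signal is in the residue, extract for an hour at room temperature in 7 M urea, 2 M thiourea, 2% CHAPS, 1 to 2% ASB-14, 50 mM DTT and 0.5% ampholytes. Dodecyl maltoside is a good second detergent to try. For a misfolded, membrane-anchored protein, Triton X-100 washes may enlarge disulfide-linked aggregates until they resist extraction. If you used Triton, check whether fresh membranes, unwashed or washed without detergent, leave less signal in the residue. If the signal is in a discarded fraction, use milder washes or adjust the spins.

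If it reaches the cleared extract, suspect precipitation in the strip. Include ASB-14 during focusing, load less by in-gel rehydration, and equilibrate twice for 20 minutes with at least 2% SDS.

Proteins with many transmembrane helices may never focus. In that case, use 16-BAC/SDS-PAGE, or 1D SDS-PAGE followed by blotting or LC-MS/MS.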